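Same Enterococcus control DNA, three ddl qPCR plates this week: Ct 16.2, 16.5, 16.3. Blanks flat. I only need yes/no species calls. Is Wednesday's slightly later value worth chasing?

No, it isn't worth chasing. A spread of 0.3 cycles across three plates is good reproducibility, and small differences in pipetting, master mix or automatic threshold placement easily account for it. With a strongly positive control and flat blanks, your species calls stand on all three plates.

To make future decisions quick, keep the threshold fixed and log the control Ct with the reagent lot. A working window of one cycle either side of the mean, roughly 15.3 to 17.3, is reasonable for a yes/no assay.

I'd only investigate if the control left that window or crept later over several consecutive runs. In that case, try a fresh aliquot of control DNA first, since repeated freezing and thawing is a common cause of drift.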